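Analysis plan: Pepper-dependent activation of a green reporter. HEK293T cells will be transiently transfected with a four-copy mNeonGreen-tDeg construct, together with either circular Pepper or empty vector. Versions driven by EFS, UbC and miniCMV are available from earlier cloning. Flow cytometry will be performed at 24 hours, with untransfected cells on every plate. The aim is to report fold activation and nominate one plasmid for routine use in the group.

Nominating the brightest plasmid, or pooling the three, would understate how well the reporter switches. Darkness without Pepper requires degradation to match synthesis, and EFS can apparently exceed that limit despite being weaker than CMV. Each promoter will therefore be analyzed separately.

The primary measure will be A = mean fluorescence with Pepper / mean fluorescence with empty vector, at comparable Pepper expression. Autofluorescence will not be subtracted, and we will say so, because subtraction increases A.

A construct will qualify only if its empty-vector control lies close to untransfected cells and its Pepper signal is usable. The qualifying construct with the highest A will be nominated. We anticipate about tenfold for UbC, less for the expression-limited miniCMV, and about twofold with a bright control for EFS.

Degradation will be checked against promoter-matched untagged reporters, expecting roughly 90% less fluorescence and partial recovery with MG132. Bright controls will prompt qRT-PCR of reporter transcripts, which can support overload but cannot prove it. Because prior evidence is sparse, our measurements will determine the choice, and any change of readout time will require retesting.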